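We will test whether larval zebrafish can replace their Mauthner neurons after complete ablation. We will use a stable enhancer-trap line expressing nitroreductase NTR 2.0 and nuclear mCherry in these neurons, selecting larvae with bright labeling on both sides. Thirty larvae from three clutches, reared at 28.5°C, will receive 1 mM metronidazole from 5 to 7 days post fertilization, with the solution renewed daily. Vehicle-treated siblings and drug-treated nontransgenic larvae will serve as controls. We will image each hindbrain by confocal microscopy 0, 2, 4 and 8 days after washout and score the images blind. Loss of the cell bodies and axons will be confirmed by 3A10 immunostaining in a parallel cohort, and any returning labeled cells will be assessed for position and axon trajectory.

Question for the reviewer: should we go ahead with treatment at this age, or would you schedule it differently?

Mauthner neurons are born during gastrulation and are driving escapes well before day 5, so this treatment will remove differentiated cells long after their normal period of production. That suits the question. Earlier treatment would make imaging easier, but any replacement would be harder to distinguish from developmental compensation.

The cell's size deserves some thought. A giant neuron with a myelinated axon running the length of the cord may take longer to die and be cleared than the small cells usually targeted with nitroreductase. An injured survivor could lose its fluorescence and later recover it, imitating regeneration. However, NTR 2.0 is much more active than the original enzyme, you are selecting bright expression on both sides, and 48 hours at 1 mM is a substantial exposure. I expect it to be sufficient, and the 3A10 cohort tests for loss independently of the reporter. The maturing blood-brain barrier is no reason to treat earlier, because metronidazole crosses it readily.

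Treatment also coincides with the start of feeding, when a sick larva can fall behind and might fail to regenerate for that reason alone. This would concern me at the roughly 10 mM used with the older enzyme. At a tenth of that dose it is unlikely, and the treated nontransgenic larvae should reveal general toxicity. Losing the Mauthner cells should not itself prevent feeding.

The last session falls at day 15, when the head is thicker and an enhancer trap could have faded. The vehicle siblings will show whether these neurons remain visible at that age. They cannot show whether a newly formed cell would switch on the reporter promptly, and nuclear mCherry will not reveal its axon. I would therefore fix the imaged larvae after the last session and stain their dissected brains with 3A10, looking for a cell body in rhombomere 4 with a crossing, descending axon. If none appears, the result will mean no detectable replacement within eight days of washout.

I am fairly confident that a different age would offer no advantage. Go ahead with treatment from 5 to 7 days.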